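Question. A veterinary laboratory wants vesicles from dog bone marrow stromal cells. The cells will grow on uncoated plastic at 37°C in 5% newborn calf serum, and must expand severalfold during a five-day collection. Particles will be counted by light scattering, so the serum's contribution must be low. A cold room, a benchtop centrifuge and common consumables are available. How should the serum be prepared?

Model answer. The source of the contamination is also the source of nourishment. In any such case, choosing the method that gives the cleanest product is risky, because a separation removes everything sharing the property on which it acts. Methods must also be judged by what survives them.

The tempting benchtop choice is a 100 kDa filter. With fetal serum, this removes almost 90% of the protein and much growth factor activity, and can slow stem cells at 5% or even 10% despite normal viability. Calf serum and dog cells should be suspected of behaving similarly. If so, the culture would expand too little, and the low yield might be blamed on the species.

Begin with PEG precipitation, which in fetal serum removes about as many particles, retains roughly four times more protein and, on narrow evidence, preserves growth at 5%. Add 20 mL of sterile 50% w/v PEG 6000 to 80 mL of serum. After overnight incubation at 4°C, centrifuge at 1,500 × g for 30 minutes and sterile-filter the supernatant. Measure particles and protein before and after, allowing for dilution. Then settle whether the method transfers by counting the dog cells over five days in 5% treated serum and in its equivalent, 4% untreated serum.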